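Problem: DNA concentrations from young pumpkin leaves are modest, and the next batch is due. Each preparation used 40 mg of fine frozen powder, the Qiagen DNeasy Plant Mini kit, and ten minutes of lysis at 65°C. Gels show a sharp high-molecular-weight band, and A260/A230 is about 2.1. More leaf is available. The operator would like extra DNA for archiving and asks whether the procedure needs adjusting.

Keep the 65°C incubation and use more tissue. Heat can reduce recovery from young squash and pumpkin-type leaves when they are processed with the CTAB-based Norgen column kit, perhaps by dissolving mucilage that interferes with binding. In that setting, ten minutes at room temperature is the better start. These preparations, however, use DNeasy, whose lysis detergent is SDS. Omitting heat has no demonstrated benefit with it and might cost DNA, although the evidence on that is thin. The good absorbance ratio also gives no reason to suspect contaminants.

Proceed with the normal protocol:

1. Grind up to 100 mg of young leaf under liquid nitrogen, without letting it thaw. Raising the input from 40 mg is the most direct way to obtain more DNA.
2. Add 400 µL Buffer AP1 and 4 µL RNase A, and vortex until no clumps remain.
3. Incubate at 65°C for ten minutes, inverting two or three times.
4. Mix in 130 µL Buffer P3, chill on ice for five minutes, and centrifuge for five minutes at 20,000 × g.
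5. Pass the supernatant through the QIAshredder for two minutes at 20,000 × g.
6. Transfer the flow-through without disturbing any pellet, and mix it with 1.5 volumes of Buffer AW1.
7. Load the DNeasy column in portions of up to 650 µL, spinning each for one minute at 6,000 × g or more.
8. Wash twice with 500 µL Buffer AW2. Spin the first wash for one minute at 6,000 × g and the second for two minutes at 20,000 × g.
9. Move the column to a clean tube, add 100 µL Buffer AE, wait five minutes, and spin for one minute. Repeat into a separate tube to collect more DNA without diluting the first eluate.
10. Measure each eluate by fluorometry, and recheck purity and integrity before archiving.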